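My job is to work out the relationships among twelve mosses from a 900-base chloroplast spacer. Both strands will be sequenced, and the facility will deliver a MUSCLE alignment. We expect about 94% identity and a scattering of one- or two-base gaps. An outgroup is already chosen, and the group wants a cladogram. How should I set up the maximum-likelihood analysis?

The file I receive will look like raw data, but its arrangement is an estimate. The more meaning a model reads into an estimated arrangement, the more opportunity it has to mistake processing errors for events.

I'm tempted to model indels, since close relatives offer so few substitutions. But if the aligner packs unrelated bases into one column, a column-wise indel model must give them a common origin and make up a history to suit. I could gain apparent evidence for a moss clade that never existed.

With ClustalW and small trees, this can cancel the model's entire topological benefit even at 94% identity, leaving gaps as missing slightly ahead. A benefit on scores that include branch lengths can remain, but a cladogram has no use for that. For MUSCLE and twelve taxa I have only a suspicion, so gaps as missing will be my provisional choice.

To settle it, I'll simulate twelve-taxon families, strip their gaps and realign them with the facility's settings, matching identity and gap content to ours after realignment. I'll run both treatments on the true and realigned versions, count correct topologies, and bootstrap over simulated trees for an interval on the difference. I'll adopt the indel model only if it wins on the realigned set.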